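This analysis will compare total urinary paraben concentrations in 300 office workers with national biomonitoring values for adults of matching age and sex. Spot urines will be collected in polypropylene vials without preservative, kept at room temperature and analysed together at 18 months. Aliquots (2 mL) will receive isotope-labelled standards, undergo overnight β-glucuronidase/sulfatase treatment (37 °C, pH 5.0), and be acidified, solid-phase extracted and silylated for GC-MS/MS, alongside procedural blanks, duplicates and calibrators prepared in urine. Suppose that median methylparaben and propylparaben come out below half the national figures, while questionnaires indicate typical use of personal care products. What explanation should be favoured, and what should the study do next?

Let's start with what the instrument sees: intact paraben ester, free or released from its conjugates, that is still in the vial on analysis day. The national figures come from frozen urine, whereas ours will have spent up to 18 months unpreserved at room temperature.

Over that time, bacteria will grow. Deconjugation alone wouldn't hurt us, since we measure totals, but microbial esterases also cleave parabens to p-hydroxybenzoic acid, which we aren't counting. Urea breakdown can push the pH towards 9, adding chemical hydrolysis. We need a loss of just over half to explain the result, which is quite plausible over so many months.

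Would our controls warn us? The labelled standards go in after storage, so they correct only for later losses. Blanks, calibrators and duplicates could all look excellent. Could dilute spot urines explain it? Our whole group would need to be about twice as dilute as the national sample, which is unlikely. So if these workers had entirely ordinary exposure, as the questionnaires suggest, we could see exactly these low medians.

We should favour degradation in storage and make no claim of lower exposure. If collection hasn't started, we chill samples promptly and freeze them at −20 °C or preferably colder. Otherwise, we recollect, and test the explanation by following split fresh samples, frozen and at room temperature. We can't rescue the old values with one correction factor, because losses will vary between vials, or by adding in p-hydroxybenzoic acid, which also comes from food.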